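## Lanthanum alone can fail in tap water

When you concentrate bacteria from a liter of tap water by lanthanum flocculation, you might expect autoclaved water to be a fair stand-in for real samples. It can greatly overstate capture. With 0.2 mM LaCl₃ alone, capture can exceed 60% for most species in autoclaved tap water yet fall to about 10% or less without autoclaving. Because you keep a tenth of the volume as the floc phase, that means no enrichment at all.

## Add bicarbonate before the lanthanum

For non-autoclaved tap water, add 20 mM sodium bicarbonate before the 0.2 mM LaCl₃. This raises capture, by an amount that depends on the species. At 10⁶–10⁷ CFU per liter, expect the floc phase to hold about 80% or more of *Bacillus cereus* and *Escherichia coli*, but only a quarter to a half of *Salmonella* Typhimurium and *Francisella tularensis*. These shares describe the split between floc and supernatant, not absolute recovery, and they are less predictable at lower counts.

A possible reason is that the tap water has too little alkalinity for effective flocculation, and that both bicarbonate and autoclaving raise it.

## Test your own water and target

The benefit holds for these four species spiked into one-liter tap water samples. Whether it extends to tap supplies of different alkalinity, larger volumes or naturally occurring bacteria isn't established. Lanthanum alone recovers *E. coli* well from some tap water.

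In river water, bicarbonate gives no gain, although this is known from a single river. In such water, lanthanum alone remains right for *B. cereus*, capturing about three quarters, while *Salmonella* and *F. tularensis* stay at about 20–30% either way.

Spike your own non-autoclaved water with about 10⁶ CFU of your target per liter, and flocculate duplicate liters with and without 20 mM bicarbonate. Mix for 20 minutes and let the flocs settle for an hour. Remove the upper 900 mL, homogenize the remaining 100 mL, and run qPCR on DNA from both. Multiply each concentration by its volume, and calculate the floc phase's share of the total.

If lanthanum alone already captures more than 60%, skip the bicarbonate. If bicarbonate clearly lifts a value near 10%, adopt it. If both stay too low for the detection limit you need, change your concentration method.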